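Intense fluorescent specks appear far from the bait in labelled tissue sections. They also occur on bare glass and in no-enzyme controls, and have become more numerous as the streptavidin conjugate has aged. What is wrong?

Your streptavidin conjugate has almost certainly aggregated. Specks on bare glass need neither tissue nor enzyme, which rules out endogenous biotin and stray labelling as their source, and the increase with age points to the stock.

Spin the stock at 15,000 to 20,000 g for 10 minutes at 4 °C and pipette only from the top. Dilute it just before use, typically to 1 to 2 µg/ml, in freshly filtered buffer with BSA. If needed, pass the working solution through a low-protein-binding 0.22 µm filter. Keep sections wet throughout, and wash three times for five to ten minutes in PBS with 0.1% Tween 20.

To confirm it before using more tissue, put unspun conjugate, spun conjugate and diluent alone on clean slides and image them with identical settings. If spinning removes the specks, you have your answer. If the diluent has them too, remake it and check the mounting medium. Replace the conjugate if it is cloudy, the specks return quickly or the real signal has weakened. Store the new vial in small, dark aliquots as the supplier directs, avoiding repeated thawing.

Your existing sections may still show localisation reliably where the signal follows the bait and is absent from the no-enzyme control. For intensity measurements or counting puncta, stain spare sections with clean reagent, because deposited aggregates rarely wash off.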